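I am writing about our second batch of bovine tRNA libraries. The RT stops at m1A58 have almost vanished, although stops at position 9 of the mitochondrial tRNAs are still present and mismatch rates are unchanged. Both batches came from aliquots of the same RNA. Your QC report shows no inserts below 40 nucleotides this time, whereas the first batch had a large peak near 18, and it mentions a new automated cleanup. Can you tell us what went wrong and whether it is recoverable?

The new cleanup almost certainly removed your short inserts. Stops at m1A58 give cDNAs of about 18 nucleotides, matching the missing peak, whereas position 9 stops give roughly 60 and survive. Unchanged mismatch rates indicate that the modification is intact.

1. We should first check the raw reads for short inserts, in case a changed length filter is responsible and reanalysis is enough.

2. If material from before cleanup remains, it can be purified by the original method and resequenced.

3. Otherwise, the libraries need remaking from your RNA, with short-insert retention confirmed before sequencing.

Deeper sequencing will not restore the lost molecules. Mismatch rates remain usable, but stop fractions and tRNA abundances should not be compared between these batches.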